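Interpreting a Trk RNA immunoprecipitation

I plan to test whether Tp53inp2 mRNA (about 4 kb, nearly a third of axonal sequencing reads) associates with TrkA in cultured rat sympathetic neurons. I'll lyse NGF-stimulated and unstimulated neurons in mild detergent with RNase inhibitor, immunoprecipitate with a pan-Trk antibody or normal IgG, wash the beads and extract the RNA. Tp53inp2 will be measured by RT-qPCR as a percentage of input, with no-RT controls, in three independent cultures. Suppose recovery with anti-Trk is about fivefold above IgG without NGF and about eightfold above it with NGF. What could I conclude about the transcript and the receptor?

On lysis, the transcript and its bound proteins meet beads, antibody and membrane remnants, and some will stick. Abundance alone cannot explain fivefold enrichment, because it raises input and IgG recovery too. Trk precipitates would need to trap several times more bystander RNA than IgG does. Detergent and washing make that the less likely explanation, although IgG cannot exclude trapping in surviving membrane fragments.

Before lysis, the neurons' history matters. Sympathetic neurons are normally maintained in NGF, so unstimulated cells are usually deprived cells. Receptor signalling subsides over hours, whereas commitment to death takes roughly a day. A short withdrawal should therefore provide a healthy baseline, though complexes formed earlier may persist.

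The reasonable conclusion is that Tp53inp2 mRNA is recovered in Trk-containing complexes, most likely with TrkA, the predominant Trk in these neurons, and that this does not require acute NGF stimulation. The further 1.6-fold rise is less than one PCR cycle, so it suggests enhancement only if it is consistent across cultures, with steady IgG background and similar receptor recovery. The result does not establish direct binding, axonal location or function. Measuring another abundant transcript and precipitating an unrelated membrane protein would establish how selective the association is.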